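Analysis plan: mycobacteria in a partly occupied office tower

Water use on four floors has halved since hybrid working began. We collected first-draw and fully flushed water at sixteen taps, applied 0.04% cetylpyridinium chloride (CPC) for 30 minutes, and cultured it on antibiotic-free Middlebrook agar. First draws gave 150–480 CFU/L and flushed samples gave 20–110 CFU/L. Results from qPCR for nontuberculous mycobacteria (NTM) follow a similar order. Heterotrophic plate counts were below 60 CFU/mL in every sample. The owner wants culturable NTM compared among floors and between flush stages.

Plate counts after CPC become misleading when the water holds so many other bacteria that their survivors outnumber NTM on the agar. That is a concern when heterotrophic counts reach thousands of CFU/mL, as they can after stagnation. Here every sample, including every first draw, is below 60 CFU/mL. Lower occupancy has not produced a heavy background, so we will analyze the plate counts in the ordinary way. That decision rests on the heterotrophic results, since qPCR does not identify colonies.

1. We will confirm that blanks were clean and that the positive control grew, then use plates bearing 1–300 colonies.

2. Concentration will be calculated as CFU/L = colonies counted ÷ liters of original water represented on the plate. Where a sample has several countable plates, we will divide their total colonies by their total volume.

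3. The laboratory's routine colony confirmation will go ahead, with its results and the number of isolates examined attached to the report. In treated water this clean, most colonies are expected to be NTM. There is no validated background cutoff, and routine confirmation provides the local check. No resampling or additional selective medium is needed.

4. For each tap, we will subtract the log10 flushed count from the log10 first-draw count. The mean difference and its 95% confidence interval will be converted back to a fold difference.

5. Floors will be compared by geometric mean within each flush stage. Individual taps will be plotted too, since a few taps per floor cannot resolve small differences.

6. The report will give these values as presumptive NTM CFU/L, with heterotrophic counts and qPCR alongside. It will carry the standard note that CPC kills some NTM and that qPCR also detects dead cells.

The higher first-draw counts will be read as higher recoverable NTM in the standing water.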